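A vaccine researcher would naturally assume that cells which barely stain for HIV envelope protein make little of it. Yet the protein can be plentiful, with a sugar chain screening the one site that the antibody needs. Antibodies aimed elsewhere reveal it. In general, weak binding can reflect obstruction as well as scarcity.

**Exercise**

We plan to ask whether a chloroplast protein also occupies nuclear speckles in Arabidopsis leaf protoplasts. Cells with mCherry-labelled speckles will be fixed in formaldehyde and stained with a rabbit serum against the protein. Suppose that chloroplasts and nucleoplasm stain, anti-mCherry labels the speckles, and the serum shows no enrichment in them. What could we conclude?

**Solution**

Absence is being inferred from one probe in a crowded, crosslinked compartment, where sites may be obstructed. The speckle's other contents could act as the sugar does, making a resident protein seem missing. Anti-mCherry is no equivalent of the researcher's second antibody, because it binds a different protein and tests only access.

We can't yet conclude anything about recruitment. In chicken cells, an antibody to mitochondrial p32 can stain nucleoplasm and cytoplasmic clumps yet overlook nuclear puncta, for unknown reasons. Whether this serum does likewise needs testing.

Express a GFP-tagged version without its chloroplast transit peptide, keeping the serum's epitopes. Stain it by the same protocol, in a channel clear of both tags and chlorophyll. If the fusion concentrates in speckles and the serum follows it, report no detectable endogenous enrichment. If either condition fails, recruitment remains unresolved.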